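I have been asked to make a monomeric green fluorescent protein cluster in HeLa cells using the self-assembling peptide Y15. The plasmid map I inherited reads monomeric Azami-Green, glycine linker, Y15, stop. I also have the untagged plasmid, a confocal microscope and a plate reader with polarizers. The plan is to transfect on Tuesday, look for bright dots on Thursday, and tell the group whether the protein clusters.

I should reclone first, because Y15 can assemble poorly at the extreme C-terminus. I'll move it to the N-terminus, or add HA after it. That rule rests on sfGFP alone, so I'll compare all three layouts at matched expression.

Dots could mislead me too. They appear to need cargo that oligomerizes, so my monomer might cluster invisibly. I'll measure background-subtracted anisotropy against untagged protein, since energy transfer between neighboring fluorophores lowers it. Diffuse cells with low anisotropy would suggest tiny clusters, whereas unchanged anisotropy would suggest failed assembly.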